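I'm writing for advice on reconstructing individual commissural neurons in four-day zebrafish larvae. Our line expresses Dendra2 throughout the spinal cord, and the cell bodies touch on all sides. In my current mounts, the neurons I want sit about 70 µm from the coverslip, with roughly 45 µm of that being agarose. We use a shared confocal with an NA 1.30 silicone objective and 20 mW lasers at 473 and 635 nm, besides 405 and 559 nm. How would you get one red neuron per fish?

Dendra2 can turn red by two routes: 405 nm light converts it all along the beam, marking stacked neighbors, while blue plus red light converts it mainly at their joint focus. Take the second route, primed conversion, which works on your microscope as built.

First, remount the larvae against the coverslip. The converted region is about 4 µm thick at 20 µm depth but about 8 µm at 50 µm, so your present mounts risk including neighbors.

Next, enable 473 and 635 nm simultaneously. Start near 0.2% and 100%, then measure and adjust until the sample receives 2–4 µW and 1–2 mW respectively. Through the silicone lens, scan a central 4–5 µm disc of the cell body at roughly 2 µs per pixel. Continue for several seconds to a minute, pausing to look with 559 nm. For faint cells, repeat after half an hour without increasing the blue.

Finally, reslice a z-stack to exclude red neighbors, and reconstruct after 2–4 hours. Reliability and physiological effects in fish are not well established, so track your own yield and inspect cell health.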